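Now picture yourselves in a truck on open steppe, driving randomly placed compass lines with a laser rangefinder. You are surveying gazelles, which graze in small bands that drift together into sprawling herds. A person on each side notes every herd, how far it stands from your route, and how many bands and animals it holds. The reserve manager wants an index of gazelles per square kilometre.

Before you fit anything, plot total bands and total animals, your stand-in for biomass, in equal steps of distance. Are both flat, within noise, out to some width? Then use a strip transect: divide the animals inside it by twice that width times the distance driven. If they sink, tighten the strip or model detection of bands.

Why not just fit a curve to herds? Because up close you may call three herds what you would call one from afar. Herd counts fall, herd sizes rise, and the software, size covariate and all, adds back gazelles you never missed.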